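What does a missing signal rule out? Look for dead or severed egg-laying neurons in young adult worms carrying APOE4, and you may pronounce them healthy. Yet egg laying fails, and the axons develop hooks and bends, for reasons nobody knows.

Or search for barriers to protein synthesis by toeprinting, which detects ribosomes stuck on a message. A real barrier can give a blank lane, probably because the ribosomes fall away. The mechanisms differ, but each test recognises trouble only when it ends one particular way.

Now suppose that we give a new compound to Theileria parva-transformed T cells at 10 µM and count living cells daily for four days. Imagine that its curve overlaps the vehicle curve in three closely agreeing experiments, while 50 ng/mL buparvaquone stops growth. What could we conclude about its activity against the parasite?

We too would be waiting for one particular ending, and blind to the others. Host arrest corresponds to the dead neuron or the stuck ribosome, and parasite depletion to the underlying trouble. We might abandon a compound that works.

Indeed, a compound can roughly match buparvaquone against Theileria load and leave days of host growth unaltered. So we could say only that host growth was unaffected, with antiparasitic activity undetermined. To determine it, treat for 48 hours, stain with DAPI and a parasite nuclear marker, and compare parasite nuclei per cell with both controls, scoring at least 50 cells per condition in three experiments.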